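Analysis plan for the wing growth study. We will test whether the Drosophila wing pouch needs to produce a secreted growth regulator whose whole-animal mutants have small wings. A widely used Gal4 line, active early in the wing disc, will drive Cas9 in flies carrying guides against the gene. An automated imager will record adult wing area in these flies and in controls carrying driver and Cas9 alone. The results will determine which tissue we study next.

Calling the gene dispensable because wings look normal would overlook cells that retain function and supply their neighbors. An early, standard driver can miss a defect that a later one reveals. We will therefore measure functional gene loss in pouch cells during growth and repeat with an independent pouch driver, even a later one. Evidence across laboratories is mixed, so we will check both lines ourselves. Until near-complete, timely loss is shown, we will report only that no defect was detected in that genotype and that a requirement remains possible.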